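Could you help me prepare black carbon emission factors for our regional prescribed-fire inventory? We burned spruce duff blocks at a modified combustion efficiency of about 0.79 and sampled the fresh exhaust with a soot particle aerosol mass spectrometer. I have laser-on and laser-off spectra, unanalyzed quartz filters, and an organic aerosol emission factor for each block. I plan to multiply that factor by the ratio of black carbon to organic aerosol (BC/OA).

Your inventory will inherit any error in that ratio, so first restrict BC to C₁⁺–C₄⁺. In smoldering duff smoke, larger clusters can supply about nine tenths of the cluster signal, probably because the laser chars organics. Counting them could inflate your emission factors tenfold. Even stopping at C₅⁺ admits the largest contributor to the excess.

Fit the spectra at high resolution, and constrain C₁⁺ from C₃⁺ with your calibrant's ratio. Then calculate BC = (C₁ + C₂ + C₃ + C₄)/(RIE × CE), using nitrate-equivalent signals, your collection efficiency (CE), and a relative ionization efficiency (RIE) based on those four ions. Divide by OA from the same laser-on periods.

This cutoff has had little testing, so have the filters analyzed for thermal-optical elemental and organic carbon (EC and OC). After correcting OC for adsorbed vapor, compare your ratio with EC/(1.8 × OC). If they agree reasonably, multiply by your OA emission factor, making sure that it rests on a comparable measure of OA. Laser-off OA tends to run lower.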